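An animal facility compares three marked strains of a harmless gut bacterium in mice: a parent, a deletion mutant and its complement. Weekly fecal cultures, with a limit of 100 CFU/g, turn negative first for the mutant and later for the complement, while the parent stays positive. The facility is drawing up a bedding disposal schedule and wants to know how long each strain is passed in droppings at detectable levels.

**1. When do negative fecal cultures mislead?**

They mislead when read as clearance, because bacteria can remain inside for months without detectable shedding. Judging carriage requires plating separate gut segments at necropsy.

**2. Does this facility need necropsies?**

No. Its schedule depends on what reaches the bedding, which fecal cultures measure directly.

**3. How should it analyze the counts?**

It should record each mouse's last positive week and compare durations between strains, treating mice positive at the end as still shedding. The report should give the weekly sampling interval and the detection limit.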